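A lipid film on mica can read thicker than it really is in an ion-conductance microscope. The probe hovers lower over the strongly charged mica than over a weakly charged film, and averaging opposite voltages leaves an error. Steps between identically charged surfaces read correctly.

Whenever a measurement responds to two properties, a difference in one can be mistaken for a difference in the other. Comparing like with like cancels it.

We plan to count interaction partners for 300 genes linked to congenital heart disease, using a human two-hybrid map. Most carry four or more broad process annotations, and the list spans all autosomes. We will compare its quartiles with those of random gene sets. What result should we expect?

The list differs from its controls in more than disease status. Partner count corresponds to apparent height, and functional makeup to charge. Multifunctional genes tend to have more partners, so expect an excess, probably overstating anything specific to heart disease. How much is specific must be measured.

Disease genes gather in functions with distinctive topology, which systematic screening leaves intact. We therefore compare them with functionally equivalent non-disease sets. Unlike charge, function consists of overlapping labels, so these sets must be assembled by swapping.

1. Choose several dozen broad Gene Ontology process terms, excluding electronic and interaction-derived annotations.
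2. Keep annotated network genes, and draw 300 non-disease controls.
3. Accept random swaps only if they reduce the summed squared differences in term counts. Stop at zero or 100,000 proposals, confirming a plateau.
4. Build 1,000 sets independently, and report quartiles against both matched and unmatched controls.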